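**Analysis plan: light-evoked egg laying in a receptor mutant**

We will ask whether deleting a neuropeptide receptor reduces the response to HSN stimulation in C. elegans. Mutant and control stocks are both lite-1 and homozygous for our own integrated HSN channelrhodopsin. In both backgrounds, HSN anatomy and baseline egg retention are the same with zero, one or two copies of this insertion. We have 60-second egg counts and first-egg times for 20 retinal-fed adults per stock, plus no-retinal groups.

The primary analysis will compare eggs per animal directly between the two homozygous stocks. We will report the difference in means with a 95% bootstrap confidence interval, retaining animals that laid nothing.

We considered whether new animals were needed. Some integrated transgenes, notably wzIs30, disturb HSN development in a fraction of homozygotes. If a mutant is especially susceptible, a matched control fails to cancel the damage, and the loss of eggs resembles impaired signaling. The remedy then is to test heterozygous daughters of transgenic males and nontransgenic mothers. Our insertion, however, leaves anatomy and retention unchanged at either dose, including in the mutant. Extra crosses would remove no source of error, so we will use the data already collected.

Secondary outcomes will be the fraction of nonresponders and the latency to the first egg, with nonresponders censored at 60 seconds. The no-retinal groups will show whether laying depends on functional channelrhodopsin. A clear reduction in the mutant will be read as evidence that the receptor contributes to HSN-evoked laying.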